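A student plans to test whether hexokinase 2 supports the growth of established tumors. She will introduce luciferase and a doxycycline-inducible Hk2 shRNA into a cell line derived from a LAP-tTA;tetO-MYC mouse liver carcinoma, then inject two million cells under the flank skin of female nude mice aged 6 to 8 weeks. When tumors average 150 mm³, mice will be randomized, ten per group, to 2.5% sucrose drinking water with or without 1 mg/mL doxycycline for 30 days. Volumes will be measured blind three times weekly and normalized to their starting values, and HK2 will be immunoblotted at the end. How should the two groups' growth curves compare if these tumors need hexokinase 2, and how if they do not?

Doxycycline-inducible knockdown was developed for cells in which doxycycline controls nothing important except the introduced hairpin. Comparing treated and untreated animals silently relies on the tumor's growth being otherwise indifferent to the drug. Doxycycline can inhibit mitochondrial translation and reduce water intake, but at 1 mg/mL in sucrose these effects are usually modest and would rarely obscure a strong dependence on a target gene.

This cell line, however, lacks the required indifference. In a LAP-tTA;tetO-MYC carcinoma, the driving oncogene is transcribed by the tetracycline transactivator, a Tet-off system. Doxycycline prevents tTA from binding tetO, so the same water that induces the Hk2 hairpin also switches off MYC, and the planned dose is ample to do so. These tumors are characteristically dependent on MYC and respond to its withdrawal with arrest, differentiation, cell death and regression. The line could have escaped that control in culture, but this would have to be demonstrated. The likely effect is as large as or larger than anything expected from losing hexokinase 2.

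The final immunoblot cannot separate the explanations. MYC promotes Hk2 transcription, so HK2 may fall even with an ineffective hairpin, and little tumor may remain to be sampled after 30 days.

The curves should therefore look much the same under both hypotheses. Tumors in the sucrose group will keep growing, while those in the doxycycline group will stall and probably shrink below their starting volume, whether or not they need hexokinase 2. A valid test requires a switch that leaves MYC on, such as an IPTG-inducible shRNA or tamoxifen-inducible deletion with matched inducer controls, or a line whose driver is not tetracycline regulated. Treating cells carrying a nontargeting hairpin with doxycycline and measuring MYC and proliferation would confirm the problem before any mice are used.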